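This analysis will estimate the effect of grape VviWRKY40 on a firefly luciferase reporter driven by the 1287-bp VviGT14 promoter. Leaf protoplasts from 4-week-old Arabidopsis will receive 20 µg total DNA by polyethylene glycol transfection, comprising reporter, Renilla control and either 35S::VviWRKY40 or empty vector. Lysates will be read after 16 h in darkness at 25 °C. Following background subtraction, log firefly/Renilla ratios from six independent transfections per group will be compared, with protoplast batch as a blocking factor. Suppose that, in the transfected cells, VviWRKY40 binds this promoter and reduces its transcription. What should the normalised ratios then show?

Your firefly signal reflects how much active enzyme is present at lysis, which depends on promoter activity, DNA uptake and cell survival. Renilla shares the last two, so the ratio largely removes them. Untransfected cells contribute neither signal, and PEG generally delivers the plasmids together, so most of the light comes from cells that also received the effector.

One thing that could hide repression is a grape promoter so quiet in Arabidopsis protoplasts that firefly is already at background. Your supposition means there is transcription to reduce, though, and luciferase is sensitive enough that even a modest promoter usually leaves room for a fall. Your empty-vector readings will show that margin directly. Some firefly will be made before VviWRKY40 accumulates, but over 16 hours that should soften the difference without erasing it.

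The other possibility is that the effector changes Renilla, through toxicity or an effect on its promoter. General stress should lower both signals and mostly cancel. To conceal repression, VviWRKY40 would have to reduce Renilla proportionally as much as firefly, and nothing here suggests that. A consistent drop in raw Renilla would flag it. If VviWRKY40 did nothing to the promoter, the two groups should have similar ratios within each batch, since both share the same endogenous WRKYs, darkness and PEG treatment.

You should therefore see lower firefly/Renilla ratios with 35S::VviWRKY40 than with empty vector, driven by reduced firefly with broadly similar Renilla. The batch-adjusted difference in log ratios will be negative, and its back-transformed value will be below 1. For illustration, a halving would give −1 on a log2 scale, although the actual size depends on the strength of repression. That result would support repression of the promoter, while the ratios alone would not demonstrate direct binding.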